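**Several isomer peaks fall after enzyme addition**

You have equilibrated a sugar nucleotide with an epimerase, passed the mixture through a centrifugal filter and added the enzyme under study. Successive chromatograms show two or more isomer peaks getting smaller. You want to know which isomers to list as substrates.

Base the list on the products formed in reactions shown to be free of epimerase activity. Enough epimerase can get past a filter to keep the isomers interconverting, so an enzyme that consumes only one of them drains the whole pool. The evidence for this comes from reaction behaviour in a single system, and its frequency is unknown, so check your own preparation.

1. **Challenge the filtrate.** This is the most important control. Add fresh starting isomer, omit the test enzyme and look for epimerisation over the full assay time, whatever the membrane cutoff. Incubating filtrate alone cannot reveal activity, because it is already at equilibrium.

2. **Remove any activity.** Use a different method, such as affinity capture, then repeat the challenge and confirm that the sugars survived. Also add epimerase back to one assay. Peaks that now fall faster are probably being consumed indirectly.

3. **Count and identify the products.** Run a time course that includes early samples. Expect one product per substrate from a stereospecific enzyme. A lone product from several falling peaks suggests interconversion, unless products comigrate or the reaction erases the distinguishing stereocentre. A product that keeps rising after its apparent substrate has gone also suggests replenishment.

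4. **Simplify the mixture.** Offer starting isomer that has never met epimerase, since it may be a substrate itself. Test the others purified or, if they are unstable, make a subset with a more selective epimerase.

5. **Balance the reaction.** Compare substrate loss with product formation and any cofactor turnover, against a control without test enzyme. Sugar nucleotides can also vanish by breaking down to the free nucleotide.

If the filtrate is inactive, and the isomers interconvert neither spontaneously nor through your enzyme preparation, list each isomer whose loss has a matching product. If interconversion remains possible, report only that at least one component is accepted.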